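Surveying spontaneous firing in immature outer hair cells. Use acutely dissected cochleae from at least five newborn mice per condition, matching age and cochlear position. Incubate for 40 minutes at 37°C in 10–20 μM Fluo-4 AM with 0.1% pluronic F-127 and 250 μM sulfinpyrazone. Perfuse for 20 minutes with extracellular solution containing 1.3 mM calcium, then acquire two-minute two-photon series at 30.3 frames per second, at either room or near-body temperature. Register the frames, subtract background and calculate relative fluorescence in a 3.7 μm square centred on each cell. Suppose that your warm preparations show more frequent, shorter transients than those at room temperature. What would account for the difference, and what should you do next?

Fluo-4 reports cytosolic calcium, so the first question is whether the transients represent firing. Release from stores, or signal from neighbouring supporting cells, could contribute. However, newborn outer hair cells fire calcium-dependent action potentials, largely through CaV1.3 channels, so calcium entry is closely tied to each spike. A 3.7 μm square within the cell, two-photon sectioning and registration limit contamination, while supporting-cell waves are usually slower and spread visibly across cells. Unrelated signals would have to supply much of the rapid, cell-confined activity to explain the difference, which is unlikely.

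A second concern is that the fluorescence outlasts each spike. At 33 ms per frame, bursts are resolved well, but closely spaced spikes merge, especially when cooling slows calcium clearance. This may exaggerate the frequency difference and prevents exact spike counting, but it does not undermine a comparison of calcium transients.

The likeliest explanation is ordinary temperature dependence. Warming speeds calcium and potassium channel gating, favouring briefer, more frequent spikes and bursts, and accelerates calcium pumping, so each transient decays sooner. The survey should proceed at a controlled, near-body temperature, with room-temperature data analysed separately and results reported as transient frequency and duration. Cell-attached recording during imaging in a few cells at each temperature would calibrate transients against spikes, and their loss in calcium-free solution would confirm the expected dependence on calcium entry.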